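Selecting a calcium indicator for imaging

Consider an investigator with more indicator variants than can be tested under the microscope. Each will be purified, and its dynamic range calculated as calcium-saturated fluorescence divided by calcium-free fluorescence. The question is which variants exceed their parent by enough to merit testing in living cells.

Add 2 mM MgCl₂ to the buffer used for shortlisting. Magnesium, a normal component of cytosol, increases the calcium-free fluorescence of jGCaMP8f, and at this concentration cuts its range by approximately three quarters. The F366H and F366A mutants lose far less, so magnesium-free measurements can disguise substantial improvements as minor ones.

Whether this property underlies F366H's advantage in cells is unresolved, as calcium affinity, resting activation and pH sensitivity are also candidates. Purified ranges also fail to predict responses in some cell types. Make the final selection in the intended cells, beside the parent.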